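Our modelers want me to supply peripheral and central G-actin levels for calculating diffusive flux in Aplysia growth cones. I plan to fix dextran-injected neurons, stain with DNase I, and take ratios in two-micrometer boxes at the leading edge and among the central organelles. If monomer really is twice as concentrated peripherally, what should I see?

I'd be converting an entire signal into one substance, which overcounts wherever something else contributes. Sludge tests do this by calling all lost dissolved carbon biodegraded, when some probably just sticks to surfaces.

Here, pointed ends and mitochondria also capture DNase I. The small amount of Aplysia evidence says this inflates the center most, so I'll probably see less than twofold and hand over too shallow a gradient.

I'll measure that non-extractable share in sister cells, permeabilized alive for 3–5 minutes in 1% Triton with stabilizing buffer before fixation. Each region's fraction, f, is extracted over fixed-first DNase I intensity. The modelers will get the raw ratios, f, and the ratios multiplied by (1 − f), flagged as an unvalidated correction.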